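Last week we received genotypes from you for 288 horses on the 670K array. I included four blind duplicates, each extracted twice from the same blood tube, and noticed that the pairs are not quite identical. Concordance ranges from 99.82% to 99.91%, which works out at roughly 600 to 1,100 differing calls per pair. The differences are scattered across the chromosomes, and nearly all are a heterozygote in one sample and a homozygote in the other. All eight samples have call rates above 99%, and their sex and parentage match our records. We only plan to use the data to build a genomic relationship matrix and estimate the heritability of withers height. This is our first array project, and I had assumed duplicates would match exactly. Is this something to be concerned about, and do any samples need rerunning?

There is no cause for concern, and none of the samples needs rerunning. Concordance of 99.82% to 99.91% is normal for this array. Genotypes are called from signal intensities, so a few borderline readings fall differently each time, typically giving the scattered heterozygote versus homozygote differences you found. The effect on your relationship matrix and heritability estimate will be negligible.

Keep the sample with the higher call rate from each pair, since duplicates can make the matrix nearly singular. Then apply routine filters, such as retaining autosomal markers with call rates above 95% and minor allele frequencies above 1%. You can also drop markers that disagree in two or more pairs.

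With fewer than 300 horses, expect a fairly imprecise heritability estimate, and report its standard error.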